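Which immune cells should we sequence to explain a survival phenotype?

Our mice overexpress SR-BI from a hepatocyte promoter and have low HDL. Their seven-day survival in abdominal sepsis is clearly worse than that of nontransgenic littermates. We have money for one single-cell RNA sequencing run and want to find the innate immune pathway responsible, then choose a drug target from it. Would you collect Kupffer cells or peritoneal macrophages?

Best answer: Your liver transgene acts on the HDL that supplies adrenal cholesterol. The glands may be nearly empty before sepsis begins, so either cell type could simply show you the consequences of inadequate corticosterone. Before sequencing, stain resting adrenals for lipid and compare septic corticosterone between genotypes. Repeat survival with steroid replacement and vehicle in both genotypes, scoring each against its own vehicle group, because harm to controls can also close the gap. If deficiency and rescue agree, include steroid-replaced animals in the sequencing before picking targets.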